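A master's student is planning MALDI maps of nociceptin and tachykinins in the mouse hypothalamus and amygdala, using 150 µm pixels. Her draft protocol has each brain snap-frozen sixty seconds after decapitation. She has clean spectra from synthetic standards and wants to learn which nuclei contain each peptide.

**Is her quick freezing enough?**

No. Peptidases survive freezing and probably restart during thaw-mounting, so nociceptin could go undetected.

**What should she do instead?**

Within a minute of decapitation, she should start heating the whole, unfrozen brain in a conductive stabilizer at 95 °C. She should complete the structure-preserving cycle, then freeze it for storage at −80 °C.

**What does she gain and lose?**

Many intact peptides become severalfold stronger, and nociceptin can emerge. The tissue flattens slightly and develops small holes, which her pixel size tolerates.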